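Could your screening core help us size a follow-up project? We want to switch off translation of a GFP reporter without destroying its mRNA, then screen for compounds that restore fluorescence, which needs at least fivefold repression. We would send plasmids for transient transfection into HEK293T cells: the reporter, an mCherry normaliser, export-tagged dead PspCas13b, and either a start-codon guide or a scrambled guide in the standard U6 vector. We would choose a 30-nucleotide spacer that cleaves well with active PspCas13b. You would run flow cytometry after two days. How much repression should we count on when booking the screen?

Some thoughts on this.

The screen needs GFP to fall by at least 80 percent, which means dead Cas13b must occupy most reporter messages in the cytoplasm and keep ribosomes from initiating for most of their lifetime. I want to know how much of that follows from a spacer that cleaves well.

Good cleavage tells me that the guide is made and the site is accessible. But cleavage needs only one successful encounter per message, whereas blocking translation needs sustained occupancy against scanning ribosomes and their helicases. The start codon is a sensible target, yet transient transfection also supplies a great deal of message to cover.

Then I have to ask how much loaded protein is actually in the cytoplasm. The export tag puts Cas13b there, but the guide is made from U6 in the nucleus and has no dedicated export signal. Such short transcripts tend to remain nuclear. Some complex evidently forms, since the active enzyme works in this arrangement, but enough for cutting could be far too little for continuous blocking. The scrambled guide and mCherry would not distinguish that shortage from a weak roadblock.

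Other concerns look smaller. GFP is stable, but cotransfection means there is no large pool made beforehand, although some will escape while Cas13b accumulates. Gating on mCherry handles much of the variation in delivery, and the dead enzyme should not cause collateral cleavage. Neither point improves occupancy.

I would budget for about 1.5-fold repression, with twofold a good result and almost none quite possible. Those numbers are a judgement, but I am fairly confident that this design will miss fivefold, so I would not book the screen yet. I would first run one small flow pilot comparing the U6 guide with a version designed to reach the cytoplasm, and book only if one achieves fivefold repression with reporter mRNA levels preserved.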